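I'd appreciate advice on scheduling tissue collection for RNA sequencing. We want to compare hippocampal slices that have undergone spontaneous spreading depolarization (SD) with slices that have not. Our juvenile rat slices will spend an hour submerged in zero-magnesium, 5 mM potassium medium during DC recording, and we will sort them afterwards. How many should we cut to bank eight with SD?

This medium provokes bursting, but species and chamber largely determine whether SD follows. Submerged rat slices, juveniles included, give seizure-like events about three quarters of the time and rarely SD, so your SD tubes could stay empty.

Use mice and superfuse both surfaces. Expect roughly 80% with SD, against 20% with top flow alone. Eight positives then need about 8/0.8 = 10 slices, although eight negatives need about forty. If you must keep rats, use a true interface chamber. The evidence is limited, so confirm your yield before reserving sequencing.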